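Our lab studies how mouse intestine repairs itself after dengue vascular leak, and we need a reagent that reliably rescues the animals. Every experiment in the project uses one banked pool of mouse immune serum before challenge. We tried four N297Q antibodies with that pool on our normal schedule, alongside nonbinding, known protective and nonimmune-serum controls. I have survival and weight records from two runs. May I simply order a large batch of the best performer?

Yes, provided the controls behaved and the two runs agree.

Choosing with mouse serum causes trouble when the antibody is meant for patients. Rescue seems to depend partly on competition with the enhancing antibodies, and because those differ between species, mouse serum can disqualify a candidate that would work against human serum. Your reagent will only ever face the banked pool on which you tested it. Your comparison therefore answers your question directly, and human sera would add nothing to this purchase.

Verify that mice given nonimmune serum or the known protective antibody lived, while those given immune serum and the nonbinding antibody reached humane endpoints. Rank the four by survival within each run, and use weight recovery to separate close contenders. If two remain indistinguishable, take the one that is easier to obtain.

Order the batch, and confirm its activity in a small group at your usual dose and timing before starting the repair experiments. Record the serum lot, since the choice would need rechecking if you ever replaced the pool.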